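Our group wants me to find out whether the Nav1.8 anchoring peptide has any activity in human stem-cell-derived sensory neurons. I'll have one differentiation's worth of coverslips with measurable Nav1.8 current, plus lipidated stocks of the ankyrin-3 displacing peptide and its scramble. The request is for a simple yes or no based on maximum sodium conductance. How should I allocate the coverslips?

Two groups would be the obvious allocation, but I couldn't trust a "no" from them. In embryonic mouse sensory cultures, the peptide takes away about a third of the conductance after cAMP stimulation and nothing detectable beforehand. I can't assume human neurons behave that way, so I need to see both states in my own cells.

That means four groups from this differentiation. Half the coverslips get peptide and half get scramble, and I'll start from the mouse recipe of 30 µM for 24 hours. Just ahead of patching, half of each set gets 250 µM 8-Br-cAMP for 30 minutes at 37°C. I'll record matched groups on the same day in 500 nM tetrodotoxin, noting capacitance so that bigger cells don't pass for lost conductance when I normalize.

Then I'll work out the percentage by which peptide falls below its own scramble, once with cAMP and once without. If the stimulated percentage is clearly greater, resting recordings undersell the peptide here, and I'll give my answer from the stimulated pair.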